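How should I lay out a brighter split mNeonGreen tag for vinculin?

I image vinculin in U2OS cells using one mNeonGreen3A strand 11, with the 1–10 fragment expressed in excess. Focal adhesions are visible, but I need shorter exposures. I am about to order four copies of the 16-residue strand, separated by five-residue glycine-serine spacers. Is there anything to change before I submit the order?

Best answer: Shorten every repeat first. Expect four native copies to be barely brighter than one, probably because their hydrophobic residues stick together, although that explanation rests on structure prediction. Keep residues 1–13, dropping the dispensable final aspartate and two methionines, and retain your spacers. Make versions with one or two aspartates added to each repeat to encourage repulsion, each with and without tyrosine replacing phenylalanine 12. Test these as four-copy vinculin fusions beside the native array, because single tags can hide the defect. Choose the highest median ratio of green signal to a reference fluorophore expressed from the same transcript.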